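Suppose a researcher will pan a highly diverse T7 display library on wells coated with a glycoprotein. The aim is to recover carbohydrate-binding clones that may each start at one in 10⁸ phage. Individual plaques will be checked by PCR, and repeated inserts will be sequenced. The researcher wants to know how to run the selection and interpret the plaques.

Question 1: Would negative plaques after four rounds show that the selection had failed?

No. On mucin, a fucose-binding clone this rare needs six or more rounds to reach about 10%. That ten-millionfold rise averages at most about 15-fold per round. A steady 15-fold gives 10⁻⁸ × 15⁴, or about one in 2,000, after four rounds, which picking would almost certainly miss. The real rate need not be steady, and the cause of the slow rise is unknown.

Question 2: How can the researcher check this particular system?

Rates for other binders and glycans aren't established, so dilute a known binder into insertless phage at several ratios, including one in 10⁸. Pan with the intended protocol, do plaque PCR every round and note when it reaches about 10%. If it never appears, review coating, washing and elution.

Question 3: How long should the library selection run?

It should run at least six rounds, even with a fast control, because unknown binders may lag. Plan eight, extend if the control requires it, and test hits as purified proteins.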